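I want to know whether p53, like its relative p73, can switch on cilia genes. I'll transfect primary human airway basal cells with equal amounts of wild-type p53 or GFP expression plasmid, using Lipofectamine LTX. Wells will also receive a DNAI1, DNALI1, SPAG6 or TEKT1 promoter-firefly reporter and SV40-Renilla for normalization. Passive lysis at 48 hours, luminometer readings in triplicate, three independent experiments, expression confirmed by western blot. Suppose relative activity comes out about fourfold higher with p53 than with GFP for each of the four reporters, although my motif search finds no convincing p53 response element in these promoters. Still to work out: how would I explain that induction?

The detail that matters is the SV40 promoter driving Renilla. Overexpressed wild-type p53 represses many viral promoters, including the SV40 early promoter, so my normalizer is likely to respond to the factor I am testing. Could that be enough to explain the result? If Renilla fell to a quarter while firefly stayed unchanged, every ratio would rise fourfold. Repression of that size is plausible, and it would occur only in the p53 wells, so it would not cancel. The same increase for four different promoters, none with a convincing response element, also points to their shared denominator. Replicates would reproduce the error, and the western would only confirm that p53 was made.

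I should first inspect the raw firefly and Renilla counts separately. Falling Renilla with flat firefly would support the artefact. Both could fall if p53 also kills cells, with Renilla falling further. I will include promoterless firefly and an unrelated promoter to see whether their ratios rise too, and normalize independently, for example to lysate protein with delivery checked by plasmid qPCR. Simply switching to CMV or TK Renilla is unsafe, since p53 can affect those as well. RT-qPCR of the four endogenous genes, with p73 as a positive control, will test the biological question directly.

The likeliest explanation is repression of SV40-Renilla, and these ratios would not justify saying that p53 activates cilia genes, even indirectly.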